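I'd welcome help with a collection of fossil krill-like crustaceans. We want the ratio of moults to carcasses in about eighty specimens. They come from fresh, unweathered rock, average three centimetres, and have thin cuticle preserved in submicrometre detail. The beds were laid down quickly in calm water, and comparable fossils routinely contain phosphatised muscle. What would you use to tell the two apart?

Most people would first worry that fossilisation has erased the shell's microstructure, but your submicrometre preservation answers that.

My concern is that the available microstructural test was developed on a different sort of shell. Whatever was normal in the founding examples gets built into a method and then attributed to everything else. Simulators find this when an electrostatic adjustment that suits small alcohols leaves glucose's hydrogen bonds too weak.

For you, the founding examples are thick-shelled lobsters, in which well-laminated endocuticle is taken to indicate a carcass. If your animals resorb less before shedding, your moult-to-carcass ratio would come out too low. Thin-shelled fossil prawns, in the few cases known, can leave moults laminated just like carcasses. That is grounds for suspicion in your group, so don't award even "probable carcass" on layering.

Sort by muscle instead, examining each body in visible and 365 nm ultraviolet light. Since shell luminesces as well, compare spectra from several spots on empty-looking specimens with known muscle and cuticle from your beds. Muscle establishes a carcass. Its verified absence from a well-exposed body indicates a moult, more strongly if the carapace alone has gone. Leave the rest unassigned. To learn whether lamination has any value in your species, image several from each sorted group, and use it only if they consistently differ.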